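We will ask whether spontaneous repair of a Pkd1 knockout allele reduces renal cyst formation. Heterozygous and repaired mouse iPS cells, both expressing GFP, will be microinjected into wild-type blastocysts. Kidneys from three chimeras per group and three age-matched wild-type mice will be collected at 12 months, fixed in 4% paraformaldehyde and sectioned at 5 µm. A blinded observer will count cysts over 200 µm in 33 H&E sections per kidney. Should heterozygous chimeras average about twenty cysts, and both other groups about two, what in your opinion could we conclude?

Let's start with what the two cell lines bring besides their genotype. They could populate the kidney unequally, and a kidney with almost no repaired cells would look wild-type whether or not repair worked. How unequal would they have to be? We have about eighteen excess cysts in the heterozygous group and none in the repaired group. If cysts scale with donor tissue, we would need roughly ninefold less contribution to bring that excess down to two. Chimerism certainly varies, and a subclone can contribute poorly, but a gap that large should usually show in overall GFP when we pick the chimeras. It could shift the effect size, but is unlikely to explain it all.

Next we follow the tissue through processing. Paraformaldehyde adds autofluorescence, and dehydration and paraffin embedding largely quench GFP, so we should image the kidneys at collection or use anti-GFP on adjacent sections. Processing also shrinks tissue, by roughly 10 to 20% in length, taking some borderline cysts below 200 µm. That applies to every group and won't create a tenfold difference. GFP itself and the injection are shared by both chimera groups, and H&E simply shows us the cavities.

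Then we have the sectioning. Thirty-three consecutive 5 µm sections span only 165 µm, so one cyst could appear in most of them. We should space the sections and count each cyst once. Repeated counting would inflate the totals and favour large cysts, but would still reflect a greater cyst burden.

So we could reasonably conclude that repairing the Pkd1 allele reduces cyst formation in these chimeras, by about tenfold and to around the wild-type background at 12 months. We should report renal GFP contribution alongside the counts to confirm that repaired cells were well represented. This supports prevention of the excess cysts, though it doesn't test reversal of existing ones.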